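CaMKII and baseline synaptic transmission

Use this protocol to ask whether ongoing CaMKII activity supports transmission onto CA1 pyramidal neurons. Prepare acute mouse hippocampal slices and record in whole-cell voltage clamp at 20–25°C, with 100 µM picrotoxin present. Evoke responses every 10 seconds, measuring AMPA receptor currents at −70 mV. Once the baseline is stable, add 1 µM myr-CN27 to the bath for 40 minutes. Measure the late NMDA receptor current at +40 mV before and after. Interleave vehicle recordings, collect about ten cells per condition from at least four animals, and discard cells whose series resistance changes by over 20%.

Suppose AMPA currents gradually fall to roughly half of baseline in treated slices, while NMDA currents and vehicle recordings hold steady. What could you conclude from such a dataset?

Your NMDA measurement does much of the interpretive work. Both receptor types respond to the same released glutamate, so reduced release, lost axons or a deteriorating slice should lower both currents. Dialysis by the pipette, picrotoxin, solvent and recording time are shared with the vehicle cells, which held steady.

The vehicle does not control for the myristoyl tag, which puts a charged peptide into membranes throughout the slice. Could that, or another target, explain the result? It would have to halve AMPA currents while sparing release and NMDA receptors. General membrane damage at 1 µM is unlikely to be so selective, and should show in holding current or input resistance. A selective off-target action remains possible, but CN27 derives from a selective natural CaMKII inhibitor, and gradual AMPA loss fits the kinase's known role.

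Bath application also inhibits CaMKII in neighbouring cells and terminals. An indirect explanation, however, needs a signal that spares release and selectively removes half the postsynaptic AMPA response, which is much less plausible than action in the recorded neuron.

You could reasonably conclude that myr-CN27 selectively depresses AMPA transmission postsynaptically, most likely because ongoing CaMKII function supports roughly half of the baseline response under these conditions. A myristoylated scrambled peptide, or loss of the effect in CaMKII-deleted cells, would strengthen that attribution. The data would not distinguish receptor number from conductance, separate catalysis from CaMKII binding to GluN2B, or show that the supported component came from earlier LTP.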